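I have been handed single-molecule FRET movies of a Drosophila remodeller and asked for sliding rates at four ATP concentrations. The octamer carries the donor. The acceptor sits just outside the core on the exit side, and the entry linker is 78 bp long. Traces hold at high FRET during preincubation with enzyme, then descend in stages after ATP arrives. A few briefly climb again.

The standard approach is to read FRET changes as DNA movement and time them. Its weakness appears when an internal dye must enter the core, where it may hinder sliding and produce failed attempts resembling reversals. Evidence for that is narrow and varies between labs, so with such a construct I would check labelled against unlabelled nucleosomes on a sliding gel.

Here the acceptor is on the exit side. It travels away from the core during the descent I am timing, and the incoming DNA carries no dye. Binding can also shift FRET, but the preincubation already shows a steady signal with enzyme present. I can use the ordinary analysis.

I will select one octamer labelling class and remove blinking and bleaching events. For each molecule, I will measure the wait from ATP arrival to the first decrease, then the pauses between later decreases. I will fit those dwell-time distributions and plot the rates against ATP concentration. The occasional climbs get their own tally as possible backward movements.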